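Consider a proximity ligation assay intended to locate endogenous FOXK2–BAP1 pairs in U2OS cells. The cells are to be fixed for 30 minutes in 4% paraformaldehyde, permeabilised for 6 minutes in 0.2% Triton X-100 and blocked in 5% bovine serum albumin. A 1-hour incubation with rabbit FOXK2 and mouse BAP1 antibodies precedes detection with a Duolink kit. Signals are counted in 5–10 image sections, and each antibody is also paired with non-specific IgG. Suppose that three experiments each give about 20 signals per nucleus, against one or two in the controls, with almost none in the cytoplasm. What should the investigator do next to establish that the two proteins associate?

My first question is whether the FOXK2 antibody could be recognising something else near BAP1, which the IgG controls would not reveal. An off-target protein would have to supply most of a reproducible signal at least tenfold above background. With a reasonably characterised antibody, and signals confined to the compartment where both proteins belong, I think that is the less likely explanation. FOXK2 knockdown would check it easily.

I am more concerned with what proximity means. The assay reports epitopes within roughly 40 nm, so two proteins sharing crowded chromatin can give some signals without belonging to one complex. Repeating the assay cannot remove that limit, although pairing BAP1 with an unrelated nuclear protein of similar abundance would gauge the chance contribution.

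I would take the result as good evidence of nuclear proximity and next perform reciprocal co-immunoprecipitation of the endogenous proteins from U2OS nuclear extract. I would include input and IgG lanes, and treat the extract with Benzonase to exclude bridging by nucleic acid. A FOXK2-depleted sample can serve as the specificity control for both assays. Co-recovery that survives nuclease, together with proximity signals that fall on depletion, would establish association. Claiming direct contact would additionally require purified proteins.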